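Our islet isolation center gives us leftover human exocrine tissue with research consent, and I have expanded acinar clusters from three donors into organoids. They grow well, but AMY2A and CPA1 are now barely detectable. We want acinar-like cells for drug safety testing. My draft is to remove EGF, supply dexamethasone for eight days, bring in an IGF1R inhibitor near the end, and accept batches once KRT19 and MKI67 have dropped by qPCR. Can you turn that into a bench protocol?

I would change the timing and the acceptance test. My advice rests on mouse cells, and human cells are untested, so treat your first run as a pilot.

Both of your drugs belong at the start. They set redifferentiation going, but after day 4 dexamethasone holds down amylase and Cpa1 transcripts, and the IGF1R inhibitor picropodophyllin holds down at least amylase. Ductal and proliferation markers decline even with prolonged dosing, so your draft could suppress maturation and still pass every batch.

**Beforehand:** Take the earliest passage available. Mix Advanced DMEM/F12 with B-27, HEPES, GlutaMAX, 1 mM nicotinamide, 1 mM N-acetylcysteine, 5 µM DAPT, 4 µM CHIR-99021 and 0.25 µM CP-673451, plus DMH1, IDE1, JNK-IN-8 and tofacitinib at 2 µM each. Leave out EGF. This is your base.

**Days 0 and 2:** Save starting RNA on day 0. At both feeds, give base with 10 µM dexamethasone and 0.2 µM picropodophyllin. Reserve control wells that get only base for the whole run.

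**Day 4:** Sample again, using FKBP5, TSC22D3 and SGK1 to verify steroid activity. Aspirate the treated wells completely and give the main group base without either drug. Give three comparison groups dexamethasone, picropodophyllin or both.

**Day 6:** Repeat the full change with the same assignments.

**Day 8:** Harvest and measure AMY2A and CPA1. Subtract the reference Ct from each target Ct to obtain ΔCt, then calculate 2^(ΔCt of the comparison group − ΔCt of the main group). A result above 1 means that late exposure cost you expression.

Analyze each donor separately, and accept batches on enzyme expression, backed by a stimulated amylase secretion assay. If withdrawal helps, try neighboring switch days, since day 4 is not an established optimum even in mice. Include uncultured donor tissue as a benchmark, because any recovery is likely to be incomplete.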